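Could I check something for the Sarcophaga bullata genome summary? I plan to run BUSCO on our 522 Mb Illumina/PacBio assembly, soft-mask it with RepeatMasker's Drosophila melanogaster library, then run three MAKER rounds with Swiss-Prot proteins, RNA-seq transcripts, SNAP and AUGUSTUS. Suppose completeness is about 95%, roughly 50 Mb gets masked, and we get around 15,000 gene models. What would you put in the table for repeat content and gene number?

The number I'd look at hardest is the 50 Mb, which is about 9.6% of your assembly. RepeatMasker finds interspersed repeats by similarity to the library you supply, and Sarcophaga and Drosophila are separated by many tens of millions of years, while transposable element families turn over quickly. A D. melanogaster library will find some conserved elements, and the program will also mask simple and low-complexity sequence, but most flesh fly families will be missed. Your assembly is roughly three times the size of the D. melanogaster genome with a similar gene count, and repeats probably explain much of the difference. As a rough expectation, the true fraction could be 25–50%, so the shortfall is likely to be severalfold.

That carries into the annotation. Unmasked transposons have open reading frames, some are transcribed, and SNAP and AUGUSTUS can call them as genes or learn from them over successive rounds. MAKER's transposon protein screen helps if you leave it on, and 15,000 is plausible for a fly, so I'd expect a more modest error here, perhaps hundreds to a couple of thousand models. The 95% BUSCO score shows that conserved genes are well represented, but it checks neither masking nor spurious models.

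I wouldn't enter 9.6% as the repeat content. Build a species-specific library with RepeatModeler2 or EDTA, remove sequences matching real host genes, combine it with known dipteran repeats, and remask. Report that percentage, noting that repeats collapsed or missing in the assembly remain uncounted. Then rerun MAKER on the new mask and filter out transposon-derived models before giving the gene number. If the table has to go out first, write "at least 9.6% (50 Mb) masked with a D. melanogaster library; total repeat content not determined" and "approximately 15,000 predicted gene models, provisional".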